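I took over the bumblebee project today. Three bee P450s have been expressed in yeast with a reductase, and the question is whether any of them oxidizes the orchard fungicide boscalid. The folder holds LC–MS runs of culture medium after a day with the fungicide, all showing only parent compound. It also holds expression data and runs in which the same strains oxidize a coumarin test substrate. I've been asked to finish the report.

Every boscalid blank comes from intact cells, and the only positive control is a different molecule. That leaves the negatives unvalidated. With plant P450s, cultures can show nothing from nicosulfuron while their microsomes hydroxylate it, so one starts there with microsomes. Poor entry is the presumed cause. I don't know whether boscalid behaves similarly, so I'll test it.

I'll isolate microsomes and borrow the plant conditions: 250 µg protein, 200 µM substrate if it dissolves, and 1 mM NADPH in 100 µL of 50 mM Tris-HCl, pH 7.5. After 20 to 120 minutes at 28 °C, I'll quench, spin and run LC–MS. Any product must exceed the empty-vector and no-NADPH tubes and have convincing mass and fragments.

I also need a known boscalid oxidizer in each format. Without one, I can only write "not detected, assay unvalidated."

Microsomes can't be my sole judge either, since they can miss pinoxaden and clodinafop products that cells make. If mine are blank, I'll repeat the 24-hour feeding beside empty-vector yeast before concluding anything, whatever the expression data say.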